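A film grafted onto graphite from diazonium and iodide can be just one molecule thick at both fast and very slow flow, yet thicker in between. At slow flow, iodine probably gathers and traps the radicals needed for growth.

A nickel-based glucose electrode reads progressively lower over repeated scans, possibly because the gluconate it makes remains attached. In both cases, the suspected agent is a product that hasn't been removed.

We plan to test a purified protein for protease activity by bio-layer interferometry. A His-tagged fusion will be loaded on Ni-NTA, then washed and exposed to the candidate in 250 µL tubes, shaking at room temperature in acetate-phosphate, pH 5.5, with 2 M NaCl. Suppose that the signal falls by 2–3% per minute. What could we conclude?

Ask where material goes after leaving a surface, because retaining it and dispersing it can give different rates.

| Case | Released | Suspected effect if retained |
|---|---|---|
| Film | Iodine | Consumes radicals |
| Electrode | Gluconate | Blocks nickel |
| Sensor | Intact substrate, loosened by acid | Rebinds |

Only in the last row is retention welcome. The tube disperses the substrate, and leaching alone gives about this slope, so we could not claim cleavage.

At pH 5.5, net loss essentially stops in a 4 µL drop, although rebinding hasn't been shown directly. Repeat with a 60-second tube wash, a 30-second wash in a fresh drop, and then a drop of the candidate. Expect a level baseline after the transfer shift. Untagged fragments still escape, so a decline now supports proteolysis, provided that buffer and inactivated candidate give nearly flat traces.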